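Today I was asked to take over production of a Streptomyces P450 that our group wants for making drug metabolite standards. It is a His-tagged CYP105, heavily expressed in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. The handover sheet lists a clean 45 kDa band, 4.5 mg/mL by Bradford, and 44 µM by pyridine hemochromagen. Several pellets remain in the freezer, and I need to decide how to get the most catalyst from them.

An overexpressed P450 can be soluble and pure while much of it has no heme, however well the culture was fed. Here, 4.5 mg/mL means 100 µM enzyme, so only 44% is occupied. Repeating the old purification would probably give me mostly empty protein again.

In CYP152 enzymes, adding hemin to the lysate can bring occupancy to about three quarters and increase holoenzyme by about half. I cannot assume that carries over to a CYP105, so I will start small.

I will clear one lysate, precipitate nucleic acids with 0.1% (v/v) polyethylenimine, spin, and take two 5 mL portions. One goes directly to purification. The other gets 0.02 mg hemin per mg of total protein, which is 1.6 mg if it reads 16 mg/mL. It will mix gently for 16 hours, covered, in the cold room before centrifugation, Ni-NTA and desalting.

Then I will compare occupancy and total activity. Hemin stuck to the surface also registers in the heme assay, so I need turnover per heme as well. I will treat the remaining pellets only if total activity improves.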